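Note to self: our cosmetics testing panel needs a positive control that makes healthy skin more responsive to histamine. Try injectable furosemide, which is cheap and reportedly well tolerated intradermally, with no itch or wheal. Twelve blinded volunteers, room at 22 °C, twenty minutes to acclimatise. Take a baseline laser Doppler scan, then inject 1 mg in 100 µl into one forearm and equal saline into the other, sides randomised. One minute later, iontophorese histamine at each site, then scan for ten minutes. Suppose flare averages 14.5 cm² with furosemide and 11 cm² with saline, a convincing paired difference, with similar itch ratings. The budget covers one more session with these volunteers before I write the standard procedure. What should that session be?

The furosemide arm shows an extra 3.5 cm² of flare, with no extra itch. Laser Doppler measures blood flow whatever its cause, so we need to ask what could have raised that flow.

Room temperature, settling time and differences between arms are poor explanations, because you acclimatised the volunteers and randomised the sides. Needle trauma, injected volume and iontophoretic current were shared by both arms. Similar itch ratings settle little, since itch is a noisy measure and need not track flare. I would accept the difference as real, which makes a straight repeat poor value.

Now follow the timing. The baseline scan came before the injection, and histamine followed only a minute after it. You have therefore never seen what the injection does alone. Furosemide can relax blood vessels, and its injectable solution is alkaline, so it might also provoke a spreading nerve-mediated flush. The reported absence of itch and wheal does not exclude this, because blood flow can rise without either, though results differ between labs on whether furosemide causes such a flare.

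That matters for a positive control. An independent flush overlapping the histamine flare could push more skin above your area threshold while histamine responsiveness stayed unchanged. Comparing against a pH-matched vehicle with histamine present would help identify the responsible ingredient, but could leave that ambiguity intact. So would trying more doses.

I would spend the session repeating the randomised, blinded furosemide and saline injections with the histamine left out. Iontophorese its vehicle at the same current, keeping the timing, scans and area threshold unchanged, and compare each volunteer's paired difference with their earlier one. A substantial furosemide flare without histamine would mean that you should not adopt this as a sensitising control. If both injections give only the same small response, sensitisation becomes the reasonable reading and you can write the procedure. I think a direct flush is somewhat more likely than not, and I am confident that this is the question to settle first.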